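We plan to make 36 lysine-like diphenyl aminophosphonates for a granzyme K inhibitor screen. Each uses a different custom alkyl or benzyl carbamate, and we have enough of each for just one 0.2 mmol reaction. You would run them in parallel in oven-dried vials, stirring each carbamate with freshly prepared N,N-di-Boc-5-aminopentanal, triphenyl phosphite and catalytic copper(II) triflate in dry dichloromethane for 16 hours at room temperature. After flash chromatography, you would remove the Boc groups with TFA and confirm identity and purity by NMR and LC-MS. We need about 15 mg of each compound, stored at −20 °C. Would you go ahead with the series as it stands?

The reaction is a Lewis acid-catalysed three-component condensation, an established route to diphenyl aminophosphonates. For a product TFA salt of roughly 600 g/mol, 0.2 mmol corresponds to about 120 mg, so 15 mg requires only about 13% overall yield. Ordinary chromatographic losses are therefore tolerable. Diphenyl phosphonates generally withstand brief TFA treatment and cold, dry storage, as do simple alkyl and benzyl carbamates, although tertiary alkyl or electron-rich benzyl groups would be cleaved.

The less forgiving issue is what copper triflate does to the aldehyde. Double protection matters because it leaves no NH to attack the carbonyl. However, one Boc of an N,N-di-Boc amine is much more labile than an ordinary Boc, and Lewis acids can remove it under mild conditions by chelating the two carbonyls. The condensation also releases water, so dry glassware does not exclude traces of triflic acid over 16 hours.

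Loss of one Boc after the phosphonate has formed would be harmless, since both are removed later. Loss beforehand gives N-Boc-5-aminopentanal, which closes readily to a six-membered hemiaminal. Under acid, this forms a cyclic N-acyliminium ion that can become an enecarbamate or capture phosphite, giving a piperidine-2-phosphonate without the custom carbamate. Preparing the aldehyde freshly does not prevent this.

Whether condensation outruns deprotection cannot be settled from the stated conditions. It may well do so, but every vial shares the same aldehyde and catalyst, so a failure would affect the whole series, and the final NMR and LC-MS would reveal it only after the carbamates had been committed.

The series should therefore not start as it stands. One 0.2 mmol pilot with commercial benzyl carbamate should first be taken through the entire sequence, with the 36 following only if it gives the open-chain product comfortably above 15 mg. Otherwise, the protecting group or catalyst needs changing. Any tertiary alkyl or electron-rich benzyl carbamates should be held back for a route that avoids TFA.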